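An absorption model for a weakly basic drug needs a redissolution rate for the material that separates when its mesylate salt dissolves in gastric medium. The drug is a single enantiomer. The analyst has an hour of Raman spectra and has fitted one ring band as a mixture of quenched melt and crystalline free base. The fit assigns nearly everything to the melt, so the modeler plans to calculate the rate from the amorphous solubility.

That choice depends on what the fit measures. After background and salt subtraction, the signal is approximately

S = aA + cC + uU,

where A, C and U are the spectra of amorphous drug, reference crystal and any unmeasured polymorph, with weights a, c and u. Different packings can give one vibration the same frequency. If U ≈ A within the fitted window, then

S ≈ (a + u)A + cC.

The fitted amorphous weight is therefore an upper bound. Hidden crystals are less soluble, so the model could overpredict redissolution. This ambiguity is possible, though its frequency is unknown.

Separating a from u requires a signal that depends on order. Enantiopure crystals lack inversion symmetry and permit second harmonic generation, whereas bulk amorphous material does not.

Image wet samples from the dissolving surface, liquid and sediment throughout the hour. Rotate the polarization, confirm a narrow peak at half the excitation wavelength, and overlay Raman maps to exclude residual salt. Confirm suspected polymorphs by diffraction, remembering that drying can alter them. Use amorphous solubility only where and when order is undetected and the whole spectrum matches the melt.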